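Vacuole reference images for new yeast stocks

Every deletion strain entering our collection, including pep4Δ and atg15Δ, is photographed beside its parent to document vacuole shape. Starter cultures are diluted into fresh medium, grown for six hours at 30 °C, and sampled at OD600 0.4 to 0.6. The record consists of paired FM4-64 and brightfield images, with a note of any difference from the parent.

The standard 30 minute chase falls short in early stationary phase, when wild type needs about 3 hours and these mutants require separate timing. Our samples are in log phase, so the standard applies.

1. Pulse all strains identically and wash them, so that free dye stops entering cells.
2. Chase for 30 minutes at 30 °C, because growing cells deliver dye promptly and extra hours would only age the culture.
3. Photograph both channels and record the morphology as usual, using brightfield to confirm that the rims surround vacuoles.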